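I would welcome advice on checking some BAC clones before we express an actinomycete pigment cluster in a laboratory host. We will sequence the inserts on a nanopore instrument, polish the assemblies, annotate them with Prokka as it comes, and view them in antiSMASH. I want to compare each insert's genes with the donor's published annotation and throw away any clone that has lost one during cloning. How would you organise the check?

Compare the inserts and the donor with genes called afresh from their DNA. Out of the box, Prokka will not keep a coding sequence that overlaps a predicted RNA, even when the two lie on different strands. If your cluster happens to contain such an overlap, perfectly good clones will appear in antiSMASH to be one gene short.

Save each polished insert and the donor sequence as FASTA, without features, and process them identically:

`antismash --taxon bacteria --genefinding-tool prodigal --output-dir bac3_check bac3.fasta`

Walk along the donor cluster, finding each gene's counterpart in the clone by protein similarity and position. Where one has no counterpart, use tblastn on the insert to see whether its sequence is really gone. You can map Prokka's identifiers onto the finished list by location and strand.

A conserved gene that appears in this analysis, where Prokka leaves a lone tRNA in a long gap, has survived cloning. Note the annotation conflict in the clone's record and keep that clone as a candidate for expression.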